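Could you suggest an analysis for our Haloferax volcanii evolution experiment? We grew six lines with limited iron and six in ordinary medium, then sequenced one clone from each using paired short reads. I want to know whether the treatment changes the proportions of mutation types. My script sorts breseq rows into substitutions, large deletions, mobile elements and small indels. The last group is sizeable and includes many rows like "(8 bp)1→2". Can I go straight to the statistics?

Audit the small indels first, because some probably belong among the mobile elements. An insertion sequence often lands between two copies of its target, and breseq may record only that the target doubled. Your script would then inflate one category at the other's expense.

Extract all short calls going from one copy to two, setting aside likely slippage in existing repeats. Compare their lengths with the target duplications of your strain's elements. Where those are unknown, look for sizes that recur at unrelated loci. Reclassify matches as probable kilobase-scale insertions, even when they preserve the reading frame.

Then test the assignments, since this rule comes from a single Halobacterium strain and may transfer imperfectly. Reads passing from each flank into opposite element ends support insertion, whereas reads spanning two adjacent copies and both flanks establish a small duplication. For each length, amplify a representative and its ancestral site with unique flanking primers and a long extension. Expect an element to add roughly 0.5–2 kb.

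Finally, count each duplication and its junctions once, and run your comparison with confirmed and inferred insertions distinguished.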